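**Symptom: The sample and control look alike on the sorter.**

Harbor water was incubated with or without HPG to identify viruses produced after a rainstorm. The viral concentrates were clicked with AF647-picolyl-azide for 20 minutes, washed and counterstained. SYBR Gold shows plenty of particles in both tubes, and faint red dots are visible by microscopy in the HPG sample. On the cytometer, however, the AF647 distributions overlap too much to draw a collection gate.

**Likely cause:** Labeling that suffices for microscopy can be too weak for sorting anything this small.

**Remedy:** Click fresh aliquots for six hours, tightly capped with little headspace, at room temperature away from light. Use argon-purged solutions containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of sodium ascorbate and aminoguanidine, and only 0.1 µM azide dye. Excluding oxygen keeps copper active and should protect DNA for amplification, while dilute dye probably sticks less.

**Check:** The benefit varies between waters, so confirm improved separation from an identically treated no-HPG control.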